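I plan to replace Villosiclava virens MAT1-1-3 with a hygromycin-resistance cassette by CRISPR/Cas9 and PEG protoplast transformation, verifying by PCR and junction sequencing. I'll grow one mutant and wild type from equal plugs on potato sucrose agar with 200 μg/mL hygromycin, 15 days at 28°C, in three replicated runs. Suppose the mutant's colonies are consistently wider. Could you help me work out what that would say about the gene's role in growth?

Let's write down what differs between our two strains. One lacks MAT1-1-3, but that same strain also carries hygromycin resistance, and we are growing both on 200 μg/mL hygromycin. Giving both the same medium looks fair, but the drug's effect doesn't cancel. The mutant inactivates it, while the wild type suffers inhibited protein synthesis.

How large is that effect? We rely on hygromycin to select transformants precisely because it stops untransformed cells, and 200 μg/mL is a typical selective dose for fungi. We should expect the wild type to grow little or not at all beyond its plug, while the mutant spreads for 15 days. Even a mutant with a substantial growth defect would come out wider, and three runs would simply reproduce the drug effect.

We might also wonder about off-target cuts or changes acquired during protoplast regeneration. With one mutant we can't exclude them, since junction sequencing only checks the intended locus. But they are occasional and more often impair growth than improve it, so they are a poor explanation beside an antibiotic acting on only one strain. They become relevant once we have a fair comparison.

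So the wider colonies would tell us that the resistance cassette works, and nothing about the role of MAT1-1-3 in growth. In particular, we couldn't say that the gene normally restrains growth. We should grow both strains for a passage without hygromycin, take equal plugs from the growing margins, and measure them on drug-free potato sucrose agar at 28°C. The integrated cassette needs no continued selection. If a difference remains, we can attribute it to the gene by showing that two or three independent deletions share it and that restoring MAT1-1-3 reverses it.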